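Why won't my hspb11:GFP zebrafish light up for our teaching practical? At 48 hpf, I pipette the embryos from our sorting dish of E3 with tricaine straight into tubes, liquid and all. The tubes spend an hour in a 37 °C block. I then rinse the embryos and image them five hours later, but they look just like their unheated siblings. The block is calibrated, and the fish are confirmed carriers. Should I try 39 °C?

Stay at 37 °C and get rid of the tricaine you are carrying over. Despite the gene's name, this reporter seems to be switched on by the extra muscle activity that warmth causes. Anesthetized embryos cannot mount that activity, and rinsing afterward comes too late.

Sort in plain E3, or wash the embryos and wait until they move normally. Heat them in wells where you can see that twitching increases. Anesthetize them only for imaging, 4–5 hours later, and measure every trunk from the same side.

To confirm the diagnosis, run heated and unheated embryos both with and without about 640 μM tricaine during the hour, using 20–30 per group. For each medium, calculate mean heated fluorescence divided by mean unheated fluorescence. You should get more than one in plain E3 and roughly one in tricaine.

That check is worthwhile because the evidence covers just one line and heating regimen. It doesn't tell us what happens at 39 °C or rule out a role for Hsf1.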